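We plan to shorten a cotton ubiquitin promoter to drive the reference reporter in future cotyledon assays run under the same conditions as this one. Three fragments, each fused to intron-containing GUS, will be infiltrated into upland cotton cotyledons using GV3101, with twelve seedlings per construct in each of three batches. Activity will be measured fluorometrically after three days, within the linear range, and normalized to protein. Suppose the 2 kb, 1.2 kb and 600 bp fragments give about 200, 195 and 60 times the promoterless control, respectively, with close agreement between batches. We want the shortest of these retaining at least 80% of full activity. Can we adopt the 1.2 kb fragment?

The threshold is 80% of 200, or 160 times the promoterless control. The 1.2 kb fragment gives 195, about 97.5% of full activity, while the 600 bp fragment gives 30%. Subtracting background barely changes either figure. For the choice to be wrong, the relative activity of the 1.2 kb fragment would have to be overestimated by more than a fifth.

The most plausible route would be a ceiling that made two unequal promoters look alike. Saturation of the fluorometric assay is excluded because the measurements are within the linear range. A ceiling in the tissue, caused by many T-DNA copies competing for expression machinery, is conceivable. However, the 600 bp result shows that the system registers a weaker promoter, and future assays will use the same conditions. Any such ceiling would apply there too, leaving the fragment's practical output unchanged.

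Expression in Agrobacterium could also produce misleading activity, but the bacteria cannot splice the intron in GUS. Endogenous activity and cotton tissue fluorescence are represented in the promoterless control, which is tiny beside these signals. Uneven infiltration matters more, since normalizing to protein does not correct for T-DNA delivery. Yet with 36 seedlings per construct and close agreement across three batches, chance differences in delivery are unlikely to have concealed a shortfall of this size.

Finally, the deleted 800 bp might contain elements needed in other tissues, under stress or after stable integration. Those uses lie outside the stated purpose, and the fragment has been tested in the very setting where it will serve. A still shorter fragment between 600 bp and 1.2 kb might also suffice, but the choice is among these three.

There is little risk that the 1.2 kb fragment falls below the requirement in these assays, and it can be adopted as planned.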